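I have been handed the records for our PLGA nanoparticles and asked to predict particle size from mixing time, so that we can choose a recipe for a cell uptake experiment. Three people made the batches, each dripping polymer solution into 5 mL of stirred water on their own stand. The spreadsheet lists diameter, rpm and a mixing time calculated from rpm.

These sizes arise as drops land and get swept into the flow, so my predictor depends on the landing too. Falling a few centimetres can speed mixing some five- to eightfold, at least rivalling doubled rpm, though perhaps not at all with feeble stirring. No single correction will rescue that column. I'll recover each person's needle-to-surface distance, film indicator drops at three heights crossed with three speeds, four times each, and fit size against measured times. Those factors come from one geometry, so I need our own. Batches with unknown heights need remaking.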